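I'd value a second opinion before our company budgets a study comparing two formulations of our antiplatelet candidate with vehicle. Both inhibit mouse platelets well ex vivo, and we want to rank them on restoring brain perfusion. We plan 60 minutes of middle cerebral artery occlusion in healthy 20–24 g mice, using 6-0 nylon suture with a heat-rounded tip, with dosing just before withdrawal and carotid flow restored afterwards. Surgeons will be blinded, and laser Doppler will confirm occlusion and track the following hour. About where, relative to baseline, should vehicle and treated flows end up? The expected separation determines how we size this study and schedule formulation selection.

I first ask what is blocking flow and where it goes. Here the obstruction is nylon, and it leaves the artery in every group when the surgeon withdraws it. With the carotid reopened, vehicle animals regain their inflow without any help from a drug. An antiplatelet can improve only the remaining deficit that platelets cause.

Could that deficit be large? A heat-rounded tip can scrape endothelium, and an hour of ischaemia can leave platelets lodged in small vessels. But poor capillary flow also reflects leukocytes, swelling and constriction, and dosing just before withdrawal should prevent new aggregates better than it clears existing ones. These are healthy mice with no added thrombotic stimulus, and secondary thrombosis may continue developing well after the recording ends.

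Then I consider what reaches the measurement. Laser Doppler samples a small patch of cortex, where flow through reopened vessels can hide blocked capillaries, and it misses the badly ischaemic striatum. Animals with very poor recovery may have a perforated artery, which platelet inhibition would not help. Excluding animals for poor reperfusion, meanwhile, would also discard any whose thrombosis left room for a benefit. Blinding protects against bias but cannot widen that room.

I therefore expect vehicle flow to recover to roughly 70 to 100 percent of baseline early on, possibly sagging over the hour, with both treated groups in much the same range and perhaps 0 to 10 points higher. Those figures are estimates, and vehicle recovery could be lower in your surgeons' hands. I am more confident that two formulations which both inhibit platelets well will differ by less than the scatter between animals.

I would not budget or schedule formulation selection around a large separation. I would first run a small vehicle pilot and, if flow recovers as expected, do the ranking in a model with a platelet-rich arterial thrombus.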